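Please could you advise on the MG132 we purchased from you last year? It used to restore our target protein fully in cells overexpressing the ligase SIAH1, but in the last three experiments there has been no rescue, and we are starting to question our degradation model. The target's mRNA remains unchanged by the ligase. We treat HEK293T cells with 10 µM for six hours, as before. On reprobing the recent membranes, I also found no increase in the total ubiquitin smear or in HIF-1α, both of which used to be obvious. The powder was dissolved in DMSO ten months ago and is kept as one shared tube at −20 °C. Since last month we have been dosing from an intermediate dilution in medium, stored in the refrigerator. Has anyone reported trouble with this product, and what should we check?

Your MG132 has most likely lost activity, with the refrigerated dilution in medium the main suspect. The missing ubiquitin smear and HIF-1α responses show that the proteasome wasn't effectively inhibited, so these experiments don't count against your SIAH1 model. I don't have access to complaint or lot records here, but MG132 can degrade or precipitate in aqueous solution and shouldn't be stored that way.

Please discard that dilution. The shared stock is the second suspect, because ten months of thawing and opening lets moisture into the DMSO. Dissolve fresh powder at 10 mM in anhydrous DMSO and freeze single-use aliquots, preferably at −80 °C. Dilute 1:1,000 into warm medium immediately before dosing.

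To tell the two apart, compare fresh stock, freshly diluted old stock and 0.1% DMSO for your usual six hours, adding 100 nM bortezomib as an independent control. Blot for ubiquitin, HIF-1α and your target. If both stocks work, the stored dilution was responsible, and if only the new one works, discard the old tube too. If only bortezomib works, send technical support the lot number and blots.

I would revisit the model only if the controls respond and your target still isn't rescued. In that case, check the insoluble pellet for the target and test lysosomal turnover with 100 nM bafilomycin A1.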